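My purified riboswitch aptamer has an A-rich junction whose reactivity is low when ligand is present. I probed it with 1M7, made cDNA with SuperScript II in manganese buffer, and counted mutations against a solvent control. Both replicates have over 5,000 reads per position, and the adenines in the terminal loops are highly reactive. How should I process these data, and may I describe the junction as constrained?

Yes, the ordinary reading applies. Low adenine signal needs special suspicion when NAI is combined with TGIRT-III mutation readout, where even unpaired adenines can respond weakly. You used 1M7 with SuperScript II and manganese, and your loop adenines are clearly being detected.

Subtract the control mutation rate at each position, apply your normal single scale factor, and retain every base when modeling the structure. No adenine correction is called for. Report the junction as constrained in the presence of ligand, remembering that either base pairing or tertiary contacts can produce that result.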